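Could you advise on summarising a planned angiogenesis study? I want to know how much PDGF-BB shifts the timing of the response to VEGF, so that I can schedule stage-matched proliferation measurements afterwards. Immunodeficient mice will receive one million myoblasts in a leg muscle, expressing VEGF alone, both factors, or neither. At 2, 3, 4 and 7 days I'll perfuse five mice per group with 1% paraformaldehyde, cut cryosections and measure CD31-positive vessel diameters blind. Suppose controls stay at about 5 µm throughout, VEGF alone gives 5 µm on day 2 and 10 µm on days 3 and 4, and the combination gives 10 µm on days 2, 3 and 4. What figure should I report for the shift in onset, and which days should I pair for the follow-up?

What strikes me is that the combination vessels are already at full size when first seen. VEGF-alone enlargement happens between days 2 and 3, whereas combination enlargement happens sometime before day 2. Strictly, that allows a shift anywhere from almost nothing to nearly three days.

Could it already be complete on day 1, making the shift two days? I picture a quiescent endothelial cell beside the needle track. The myoblasts must recover and secrete, the factors must accumulate, and the cell must loosen its contacts and enter the cycle, which itself takes roughly a day. With VEGF alone, its vessel hasn't widened even after 48 hours. Doubling the diameter by growth within 24 hours therefore seems unlikely. Simple dilation could be faster, but a sustained twofold widening of capillaries looks more like remodelling. Enlargement during the second day is my best reading.

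That cell may also stop dividing while its vessel stays wide, so matching 10 µm diameters later on the plateau doesn't establish matching stages. I'd anchor on the transition.

I would report that enlargement was first detected one day earlier with PDGF-BB, on day 2 versus day 3, stating that sampling was daily and began on day 2. I'd pair combination day 2 with VEGF-alone day 3 as the first enlarged stage, and combination day 1 with VEGF-alone day 2 as the preceding stage. Measure diameters in those day 1 animals too: about 5 µm would confirm the pairing, while enlargement would mean that you need earlier sampling.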